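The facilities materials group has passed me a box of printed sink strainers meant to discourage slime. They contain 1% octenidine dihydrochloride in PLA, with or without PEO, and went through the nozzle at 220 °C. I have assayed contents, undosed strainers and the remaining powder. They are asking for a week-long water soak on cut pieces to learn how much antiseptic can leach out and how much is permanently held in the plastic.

A water soak alone cannot show that anything is permanently held. After that much heat, octenidine may dissolve poorly in water while remaining antimicrobial, so a near-zero reading could conceal a largely extractable load.

I need a medium that dissolves the processed compound. I'll take powder through the extrusion conditions and five minutes at 220 °C, then find its solubility, S, in 2 wt% Tween 20 at 37 °C. Each weighed piece gets 20 mL of that solution or 3 × drug load / S, whichever is greater. Matching pieces go into water. I'll shake both sets at 37 °C for the week, replace what I sample, and correct for the drug withdrawn. Readings at 280 nm need standards in each liquid and undosed blanks.

If only Tween draws much out, water was probably the limit. If neither does, and extraction recovers the drug, the plastic is retaining it. This behavior is not widely established, so I'll also check water solubility before and after heating. I won't present the Tween curve as a service leaching rate.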